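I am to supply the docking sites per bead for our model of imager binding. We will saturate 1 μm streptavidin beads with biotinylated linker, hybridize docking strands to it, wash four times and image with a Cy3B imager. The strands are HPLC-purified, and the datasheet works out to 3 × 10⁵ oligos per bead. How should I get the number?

Truncated strands are the obvious worry, but purification takes care of those. What bothers me more is that the available figure describes what a surface can hold, while the model needs what a probe can use. A capacity says nothing about whether each later binding step succeeds, so it can sit far above the working number.

Here docking strands must reach linkers, and imagers must then reach docking strands. Crowding might hinder either, though that is untested. With the datasheet value, our model could predict vastly too much binding.

Beads prepared like ours can show a thousandfold fewer sites than nominal, meaning hundreds each, so I will count. I'll image whole beads with HILO illumination and an astigmatic lens, starting at 500 pM imager for 30 minutes with 100 ms frames. I'll merge consecutive localizations into binding events, simulate beads with different site numbers using our imager's kinetics, and read off the number that reproduces each bead's event total. That allows for sites visited twice or never. The model gets this distribution, together with the origami on-rate I assumed in obtaining it.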